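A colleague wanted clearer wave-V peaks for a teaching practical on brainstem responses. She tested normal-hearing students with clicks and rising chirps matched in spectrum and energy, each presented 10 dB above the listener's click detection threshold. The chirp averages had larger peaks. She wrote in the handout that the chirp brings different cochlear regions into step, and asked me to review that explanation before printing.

Her explanation can stand. Synchronization becomes an incomplete account at high levels, where low frequencies also excite the cochlear base. A chirp then probably staggers the off-frequency and on-frequency drives there, shrinking basal responses, especially with a pink spectrum. Her stimuli were only 10 dB above threshold, however, so their low frequencies were far too faint to drive the base appreciably. She has no reason to add masking runs in search of that loss. She should report the gain as 100 × (chirp − click)/click and print the handout.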